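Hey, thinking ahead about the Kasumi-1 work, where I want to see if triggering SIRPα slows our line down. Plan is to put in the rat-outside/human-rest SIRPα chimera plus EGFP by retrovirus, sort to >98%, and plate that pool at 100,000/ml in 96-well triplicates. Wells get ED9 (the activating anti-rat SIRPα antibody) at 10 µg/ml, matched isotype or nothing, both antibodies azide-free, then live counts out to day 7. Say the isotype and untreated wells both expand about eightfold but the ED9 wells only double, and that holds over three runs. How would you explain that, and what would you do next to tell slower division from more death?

Let's turn the counts into doublings: three in the controls and one net doubling with ED9. A week-long counting assay works best for evenly suspended cells that don't exhaust their medium. Kasumi-1 fits, since it grows slowly in suspension, and our controls reach a reasonable 800,000/ml with a 56-hour doubling time.

Could overexpressing the chimera itself slow growth? It might, but every well contains the same sorted pool, so that cannot create a fourfold gap between treatments. The controls also grow at an ordinary rate for this line.

We also rely on the antibody acting through its target, and myeloid cells can carry Fc receptors. The unaffected isotype wells argue against Fc binding alone. ED9 could clump cells and lower counts, but it would have to hide three quarters of them, which we would readily see under the microscope.

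So our best explanation is that ligating the chimera suppresses net growth through SIRPα signaling. To separate the causes, we sample on days 1, 2, 3, 5 and 7 for absolute live and dead counts, Annexin V with a viability dye, and a short EdU pulse with DNA content. CellTrace Violet would add division history. Because our cells contain EGFP, we avoid CFSE and FITC and use far-red Annexin and EdU labels in separate tubes. Less EdU incorporation and dye dilution with unchanged viability means slower division. More Annexin-positive cells with normally dividing survivors means more death, and we may well find both.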